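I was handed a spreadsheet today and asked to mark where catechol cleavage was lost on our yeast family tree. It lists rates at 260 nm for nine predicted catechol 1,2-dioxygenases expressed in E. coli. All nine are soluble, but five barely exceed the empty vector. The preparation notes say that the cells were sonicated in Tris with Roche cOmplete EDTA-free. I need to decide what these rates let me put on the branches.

A lysate rate reflects the buffer as well as the gene. That protease inhibitor cocktail can leave a yeast catechol dioxygenase with only around a twentieth of its activity, so I could be mapping losses that never happened. For now, my five are inconclusive.

I will grow new cells, halve each pellet, and lyse the halves cold at pH 7.5, with and without cocktail, avoiding EDTA. I must assay straight away, since freezing or overnight storage could mislead me too. Desalting the old samples won't settle anything, because the inhibition may not reverse.

I will compare slopes at 260 nm in 0.5 mM catechol and 50 mM Tris-HCl, pH 7.5, at 25°C, subtracting the empty vector and running an active control. Then I will add cocktail to some inhibitor-free lysate at the original dose and exposure time. If omission reveals activity and addition suppresses it, that gene is functional.

This sensitivity is known from just one enzyme, so each candidate needs its own check. Iron loading, annotation and the tree can wait until then.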